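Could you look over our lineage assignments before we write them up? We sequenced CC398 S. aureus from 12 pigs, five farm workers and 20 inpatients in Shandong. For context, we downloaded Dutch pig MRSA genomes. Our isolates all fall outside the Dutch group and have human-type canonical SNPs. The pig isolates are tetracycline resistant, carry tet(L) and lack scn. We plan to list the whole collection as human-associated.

What catches my eye is tet(L) without scn in Chinese pigs. That suggests the regional animal-adapted clade, which has human-type SNPs and lies outside the classic livestock group. Dutch references cannot identify it for you.

First, download Chinese animal CC398 genomes without filtering for MRSA, because this clade is mostly methicillin-susceptible. This is the change that matters most. Add more human references from China and abroad, then rerun the core-genome tree with recombination masked.

Second, annotate every tip with host, SCCmec, scn, chp, sak and resistance genes. Check whether tet(L) shares an island with erm(B) and aac(6')-aph(2''). The last of these means little alone, as hospital ST239 and ST5 often carry it.

Third, relabel by supported clade. Isolates grouping with Chinese animals and lacking a full immune evasion cluster are regional livestock, even without tet(M). Those grouping with people, usually with the cluster retained, stay human-associated. Leave the remainder open.

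Apply the same rules to your workers and inpatients, remembering that livestock ancestry does not prove animal exposure.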